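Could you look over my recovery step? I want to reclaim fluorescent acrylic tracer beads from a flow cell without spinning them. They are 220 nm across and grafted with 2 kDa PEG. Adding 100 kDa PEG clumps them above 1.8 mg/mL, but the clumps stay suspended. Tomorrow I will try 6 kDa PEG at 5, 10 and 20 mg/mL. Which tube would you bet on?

Probably none of them. On PEG-grafted polystyrene, short PEG needs roughly 40–50 times the mass concentration of 100 kDa PEG, far more than coil-size scaling suggests. Borrowing that factor puts your onset near 70–90 mg/mL. Make a 300 mg/mL stock and test final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL near 20 °C. Above onset, expect rapid separation and settling. The factor is thinly supported and may differ for acrylic beads, so let this series decide, going higher if everything stays dispersed.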